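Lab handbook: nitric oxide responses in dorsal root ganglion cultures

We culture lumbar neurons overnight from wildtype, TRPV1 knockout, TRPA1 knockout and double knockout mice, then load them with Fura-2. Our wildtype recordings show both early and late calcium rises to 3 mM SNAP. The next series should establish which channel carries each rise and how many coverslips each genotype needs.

The TRPV1 knockouts have never had TRPV1, which may help maintain TRPA1. Their slow, TRPA1-mediated SNAP responses can nearly vanish, so budgeting by subtraction can overestimate responders twentyfold.

1. Pilot every genotype, recording amplitude and percentage responding, because counts can hide deficits. Repeat for each agonist, since many TRPV1 knockout neurons still respond to lidocaine or hemin.
2. Apply SNAP for five minutes. Threshold at the first minimum after the fold-change histogram's background peak, and split onsets near one minute to separate the components.
3. Give wildtype cells 1 µM BCTC (TRPV1) or 100 µM AP-18 (TRPA1), starting three minutes beforehand. This comparison matters most: a response spared by effective blockade but lost after deletion suggests an impaired partner. High-dose mustard oil can work despite that impairment.
4. Pretreat knockouts for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS, alongside untreated cells, to test for recovery. Sensitized double knockouts should stay at background yet respond to ATP.
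5. Budget k/p cells for k responders only if the pilot rate p exceeds double knockout background.

Evidence for this collapse is thin and results across labs are mixed, so confirm it in our colony.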